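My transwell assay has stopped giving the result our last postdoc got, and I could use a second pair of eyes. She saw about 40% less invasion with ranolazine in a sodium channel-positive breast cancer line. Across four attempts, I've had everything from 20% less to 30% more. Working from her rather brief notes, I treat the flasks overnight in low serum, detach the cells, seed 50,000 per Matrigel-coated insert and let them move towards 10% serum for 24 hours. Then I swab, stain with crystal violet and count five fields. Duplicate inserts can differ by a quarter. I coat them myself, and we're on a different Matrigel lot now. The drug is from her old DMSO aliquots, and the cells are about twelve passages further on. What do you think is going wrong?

My best bet is that assay noise, mainly from the Matrigel, is swamping any effect. With duplicates differing by a quarter, it is hard to tell, though four runs short of 40% suggest that the effect may also have weakened. I'd work through these in order.

1. The coating may be uneven or a different thickness. Lots vary in protein concentration, so dilute by mg/ml. For 24-well inserts, start with 100 µl at 0.2 to 0.3 mg/ml, using chilled tips, and set for two hours at 37°C. Precoated inserts are a good fallback.

2. The drug may be missing during invasion. Ranolazine block is reversible, so pretreatment alone washes out, and her notes may omit adding it again. Make fresh stock and put it in both chambers at her concentration, with matched DMSO at 0.1% or less.

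3. The cells may have drifted. Twelve passages can change sodium current and invasiveness, so thaw a vial near her passage, test for mycoplasma and harvest at consistent confluence.

4. Seeding and counting may be adding scatter. Count viable cells after pretreatment, use triplicate inserts and image the whole membrane, blinded. DAPI makes automated counting easy. Check for bubbles under the inserts, which leave bare patches.

The quickest way to separate these is one experiment comparing early and current cells, each with vehicle or fresh ranolazine throughout, on precoated inserts. Include TTX as a reference, at about 30 µM if the channel is the relatively resistant Nav1.5, and run a parallel viability plate.

If both passages respond, the problem was coating or drug handling. If only early cells respond, it is drift. If TTX works alone, revisit the ranolazine dose, and if neither works, check sodium current before using more inserts.

Ask her for her raw vehicle counts too. If yours are very different, titrate the Matrigel until the baseline matches, then judge the effect over three independent runs.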